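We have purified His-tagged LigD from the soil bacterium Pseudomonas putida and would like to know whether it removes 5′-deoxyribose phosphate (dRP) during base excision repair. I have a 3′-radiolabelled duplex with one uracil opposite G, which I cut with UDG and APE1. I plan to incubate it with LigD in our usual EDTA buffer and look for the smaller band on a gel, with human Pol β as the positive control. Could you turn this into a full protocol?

The most important change is to test DNA in which the gap has been filled. UDG and APE1 leave a one-nucleotide gap beside the dRP. Pol β works there directly, but Bacillus subtilis LigD detectably releases dRP only after filling, which needs metal and a nucleotide. Your buffer could therefore give a false negative beside a perfect control. The evidence is limited to endpoint gels with that enzyme, so let the following comparison decide for yours.

1. Put your cut duplex in about 0.6 mM MnCl₂ without excess EDTA. Set up reactions with no nucleotide, 10 µM dCTP and 10 µM CTP. The ribonucleotide favours sealing. Avoid ddCTP, since poor insertion would leave the gap open.
2. Make a pre-filled nick by annealing two adjacent strands that cover every template base. The downstream strand needs a 3′ label and an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG alone to leave a dangling dRP.
3. Test this nick without nucleotides, with and without MnCl₂. This is where you can ask whether release itself needs metal.
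4. Incubate about 60 nM LigD with 0.5–1 nM DNA for 30 minutes at 30°C, including a no-enzyme tube for every condition.
5. Add fresh NaBH₄ to 100 mM on ice, then run 20% urea-PAGE.
6. Add together the 5′-phosphate, adenylated and ligated bands, because LigD may purify already adenylated. Divide by that sum plus remaining dRP substrate. Correct for spontaneous loss and uncut DNA using the blanks.
7. Check that the ligated product survives alkali. Sealing directly onto dRP would leave a labile abasic site.
8. Trap the enzyme with borohydride on a substrate that works. Removing the His tag should shift the adduct if it belongs to LigD. A ligase-dead mutant may retain lyase activity, so it is an unsuitable negative control.

If release appears only with nucleotide or on the pre-filled nick, your enzyme also needs filling first.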